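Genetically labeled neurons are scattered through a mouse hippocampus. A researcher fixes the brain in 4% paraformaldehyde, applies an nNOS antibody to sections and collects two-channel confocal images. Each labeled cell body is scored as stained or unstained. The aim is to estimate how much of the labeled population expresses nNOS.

Staining requires both protein and an accessible epitope. Paraformaldehyde crosslinks proteins, which probably explains why 4% can conceal about half of otherwise detectable nNOS somata. Those cells retain their reporter, so in the ratio of double-positive to all labeled somata, only the numerator shrinks. Crosslinking grows with concentration and time, so reduce both: fix briefly in 1%, without any 4% perfusion. Evidence on the size of the gain is thin, so check against 4% tissue stained simultaneously. The ratio remains a floor, since it omits cells stained only in processes.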